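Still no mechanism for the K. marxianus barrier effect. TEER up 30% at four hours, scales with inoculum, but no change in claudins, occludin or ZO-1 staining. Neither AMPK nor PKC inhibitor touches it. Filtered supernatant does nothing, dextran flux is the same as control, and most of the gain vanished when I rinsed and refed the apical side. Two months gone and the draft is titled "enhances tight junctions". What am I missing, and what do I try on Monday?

Your junctions probably aren't tightening. Live yeast tend to raise Caco-2 TEER nonspecifically for about six hours, which fits your dose dependence, washout, inactive supernatant and unchanged staining and flux. Settled cells may add their own resistance, though that's unproven.

On Monday, make flux your main readout. Add 1 mg/mL Lucifer Yellow apically with the yeast and read basal fluorescence hourly for at least seven hours. Less accumulation than in untreated wells would support tightening.

Alongside, put the same inocula on cell-free inserts and monolayers, comparing live yeast, heat-killed yeast, ordinary S. cerevisiae and similarly sized inert beads. Read TEER at zero and four hours, then after resuspending and after rinsing, with rinsed controls at matched temperature. A rise with both species suggests a nonspecific effect. A rise on blanks, or a washable rise with beads, supports obstruction. Flat blanks alone won't exclude it, since yeast can cover the junctions.

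If only live yeast works, check apical pH and CO2 bubbles, then try pH-matched medium. Pursue any gain surviving washing with NaCl dilution potentials, since dextran misses ion pore changes.

Drop "enhances tight junctions" for now. Protection against a cytokine challenge, measured by flux, is your best fallback.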